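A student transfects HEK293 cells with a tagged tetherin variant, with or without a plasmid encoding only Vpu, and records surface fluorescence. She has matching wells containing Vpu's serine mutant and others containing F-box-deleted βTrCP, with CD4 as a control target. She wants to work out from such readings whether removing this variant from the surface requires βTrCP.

Let fluorescence be B without Vpu and B/R with it. Dividing gives R, cancelling each condition's baseline. Eliminating a required pathway pushes R toward one. However, truncated βTrCP may leave this target's pathway working at every dose while rescuing CD4, so unchanged R excludes nothing. How often that happens is unknown. Therefore delete both paralogs and restore each singly, expecting recovery mainly through βTrCP2 for Vpu. Wild-type R divided by mutant R should reach one in the knockout and rebound with add-back, unless other lost contacts, such as AP-1/AP-2, also matter.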